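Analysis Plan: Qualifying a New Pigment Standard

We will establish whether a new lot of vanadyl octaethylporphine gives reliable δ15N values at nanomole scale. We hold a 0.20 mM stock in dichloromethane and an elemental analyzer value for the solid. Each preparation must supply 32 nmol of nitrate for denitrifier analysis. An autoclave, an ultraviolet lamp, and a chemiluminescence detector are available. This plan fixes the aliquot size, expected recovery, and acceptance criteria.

Expected recovery. We will plan for nearly complete conversion without irradiation. This expectation depends on using strongly alkaline persulfate. Low yields associated with weaker recipes will not enter our calculations, since they probably reflect a shortage of base rather than the pigment's stability or insolubility. Persulfate at 0.05 M uses up roughly 0.1 M hydroxide as it decomposes, leaving those recipes little reserve.

Reagent. Each 100 mL will contain 1.35 g of recrystallized potassium persulfate (0.05 M) and 2.0 g of sodium hydroxide (0.5 M). The analyst will record both masses for every batch.

Aliquots. Four nitrogen atoms per molecule make the requirement 32/4 = 8 nmol of pigment, or 40 µL of stock. Dispensing 400 µL to compensate for an assumed 10% recovery would exceed the target about tenfold.

Digestion. Aliquots will be taken to complete dryness in combusted vials, tightly capped with 1 mL of reagent, and autoclaved at 120°C for 55 minutes.

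Pretreatment check. Because support for skipping irradiation is limited, parallel aliquots will receive six hours of ultraviolet exposure in dichloromethane before drying. Both treatments will have their own full procedural blanks, and solvent volumes will be kept small to limit added nitrogen.

Calculation. We will quantify nitrate by chemiluminescence and report recovery as (nmol nitrate − nmol blank)/32. Any substantial shortfall will prompt a check of the reagent's hydroxide concentration before we consider solubility or change the aliquot size.

Acceptance. We will require recovery close to 100%, replicate δ15N precision of about 0.3‰, and agreement with the elemental analyzer value within 0.4‰. If the two treatments match in recovery and δ15N, routine preparation of this standard will omit irradiation.

Scope. Approval will cover this compound at this loading. Natural extracts, other metal complexes, and much larger organic loads will continue to be irradiated until separately validated.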